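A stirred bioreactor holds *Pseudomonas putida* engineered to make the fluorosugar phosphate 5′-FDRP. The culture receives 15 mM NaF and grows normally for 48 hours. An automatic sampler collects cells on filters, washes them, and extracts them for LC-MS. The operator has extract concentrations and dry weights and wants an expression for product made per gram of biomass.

Product forms inside cells, but its charge holds it there only behind intact membranes. Fluoride can damage membranes despite normal growth, and released product accumulates. Filtration therefore divides the total among medium, wash, and cells: T = M + W + P.

Extracts supply only P, whereas M probably dominates. Assay all three, calculating each as concentration × volume ÷ spike recovery for the same culture volume. The required expression is T divided by dry weight. M/T gives the extracellular share, although it cannot distinguish leakage from export.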